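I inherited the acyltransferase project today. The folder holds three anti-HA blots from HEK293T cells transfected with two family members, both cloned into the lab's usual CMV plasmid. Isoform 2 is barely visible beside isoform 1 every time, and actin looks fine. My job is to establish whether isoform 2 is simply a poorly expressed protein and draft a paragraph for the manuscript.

I am tempted to say that the shared plasmid cancels out, but that assumes it treats both inserts alike. A backbone can hold back one coding sequence while hardly limiting its relative, and even a large gap can disappear elsewhere. Three blots with even actin only tell me that these constructs behave reproducibly.

So I need to clone before I write. I'll compare our vector maps between promoter and start codon, pick one with a different 5′ untranslated region, and transfer both isoforms with their HA tags and Kozak sequences intact. I'll transfect the four constructs in parallel, using two preparations of each, and dilute the lysates to find where every band is quantifiable.

For each vector, I'll calculate R = isoform 2 / isoform 1 from actin-normalized signals. If R shifts consistently, my paragraph must say that expression depends on the vector. If it nears one, “poorly expressed protein” goes. A persistent gap would justify mRNA and half-life measurements. I don't know how common this effect is, since the evidence is thin, so I'll check our pair directly.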